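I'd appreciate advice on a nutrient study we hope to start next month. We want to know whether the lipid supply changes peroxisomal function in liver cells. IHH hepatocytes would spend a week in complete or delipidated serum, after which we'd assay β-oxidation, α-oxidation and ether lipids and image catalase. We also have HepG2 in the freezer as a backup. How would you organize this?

Qualify the cells before changing their serum. An IHH culture can have punctate catalase and normal β-oxidation yet be missing PEX7, the import receptor for PTS2-targeted enzymes. Its α-oxidation and plasmalogen synthesis would then be poor in both media. Yours could be fine, as the known case is a single IHH-A5 stock.

Start by staining IHH and HepG2 for peroxisomal thiolase and catalase. Thiolase needs PEX7 and catalase doesn't, so diffuse thiolase among catalase puncta reveals the defect. HepG2 should show puncta for both.

Next, obtain control primary skin fibroblasts and measure plasmalogens in both liver lines against them, even if the images look perfect. Your backup needs this too, because HepG2 can be nearly empty of plasmalogens.

Keep IHH if both proteins are punctate and the pathways you need work at baseline. If thiolase alone is diffuse, keep it just for β-oxidation, study α-oxidation in HepG2, and move the ether lipid work to fibroblasts, reporting that part as a result in skin cells.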